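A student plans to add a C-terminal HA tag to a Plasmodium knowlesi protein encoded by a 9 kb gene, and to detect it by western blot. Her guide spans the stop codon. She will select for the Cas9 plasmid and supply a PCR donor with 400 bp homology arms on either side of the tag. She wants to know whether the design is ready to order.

1. When do 400 bp arms fall short in this parasite?

They fall short kilobases from the cut, as in large deletions. The edited share of survivors declines gradually with distance, so arms 5 kb either side of one central cut call for 800 bp and cloning.

2. How distant are her arms?

Both lie beside the cut, because her guide spans the stop codon, where the tag goes. The gene's length is irrelevant.

3. Should she lengthen them?

No. That would hasten regrowth but barely raise the edited fraction. She should order the 400 bp design.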